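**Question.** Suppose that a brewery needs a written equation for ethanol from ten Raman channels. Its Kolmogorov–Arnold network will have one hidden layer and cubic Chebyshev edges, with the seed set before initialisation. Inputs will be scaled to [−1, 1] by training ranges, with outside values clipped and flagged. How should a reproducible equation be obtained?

**Model answer.** Moving from a model to a formula is risky when it requires fresh choices among similar approximations, since tiny numerical changes may redirect them. That probably explains why pykan's conversion of B-splines can succeed or fail under the same seed despite matching network scores, and so needs repeating.

The instability requires functions to be selected and refitted after training. Here every edge is already a polynomial, so writing out the network involves no such choice, and the equation repeats as the network does.

The brewery should simply export the trained coefficients once, at full precision, and compose the polynomials layer by layer. It should include the scaling and clipping rules and report test accuracy as usual.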